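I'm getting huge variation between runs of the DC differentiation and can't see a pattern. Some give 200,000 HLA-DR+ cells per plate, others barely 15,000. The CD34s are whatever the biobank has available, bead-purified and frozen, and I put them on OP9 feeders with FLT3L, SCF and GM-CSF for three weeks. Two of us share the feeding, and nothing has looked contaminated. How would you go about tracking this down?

My best bet is the CD34s, since cord blood usually far outperforms adult cells and donors vary widely. I'd check, in order:

1. Match past yields to source (cord, mobilized or non-mobilized blood), donor and post-thaw viability. Seed by viable CD34+ count, since bead purity varies.
2. Check OP9 history. Overgrown or fatty feeders support poorly, so use low-passage cells, one serum lot and consistent density. Test for mycoplasma, which is invisible.
3. Compare feeding habits. Aspiration removes loose progenitors, so agree on gentle half changes with single-use cytokine aliquots.

Then run three donors on one OP9 batch, with each of you feeding duplicate wells. Differences following the donor or person identify the cause, while uniform results implicate feeders or reagents between runs.

Reserve a good cord lot as a control for every run, and request cord only if source explains it. Non-mobilized cells may grow better on irradiated human marrow mesenchymal stromal cells mixed 3:1 with irradiated OP9-hDLL1. This varies between labs, so test it beside your OP9.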